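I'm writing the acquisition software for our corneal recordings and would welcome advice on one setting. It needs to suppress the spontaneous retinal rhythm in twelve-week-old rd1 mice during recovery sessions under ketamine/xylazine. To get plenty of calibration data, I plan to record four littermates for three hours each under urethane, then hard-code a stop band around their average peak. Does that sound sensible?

Record those four littermates under ketamine/xylazine instead, at twelve weeks and with your session doses. In adult rd1 mice, urethane produces a corneal peak near 7-8 Hz and about 1 Hz across, whereas ketamine/xylazine produces one around 10-15 Hz and 5 Hz across. Your stop band would miss most of it.

Collect dark recordings, average five-second spectra, and measure each peak's centre and width. Try an adjustable band first, centred on the median and spanning all four peaks. Its performance still needs demonstrating, so lock the settings only once it removes the oscillation from fresh recordings.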